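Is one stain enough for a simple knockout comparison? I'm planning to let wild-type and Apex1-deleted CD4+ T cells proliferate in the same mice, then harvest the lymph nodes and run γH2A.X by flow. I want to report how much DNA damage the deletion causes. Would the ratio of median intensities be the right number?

No, that ratio could make damaged cells look protected. Healthy dividing CD4+ cells are strongly γH2A.X-positive, and Apex1 knockouts in lymph nodes show less signal even as abasic sites and apoptosis increase. Results vary from lab to lab, so see which way yours go, comparing live cells overall and matched for division and DNA content.

Add a division dye, sort by genotype and division number, and quantify abasic sites with an aldehyde-reactive probe. Stain for annexin V and cleaved caspase-3 too. Report the within-mouse difference in abasic sites as your damage figure.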